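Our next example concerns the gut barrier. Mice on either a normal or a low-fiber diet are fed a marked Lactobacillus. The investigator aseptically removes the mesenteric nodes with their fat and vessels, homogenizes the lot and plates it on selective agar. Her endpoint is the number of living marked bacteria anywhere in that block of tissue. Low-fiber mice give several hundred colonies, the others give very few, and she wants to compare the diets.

Colony counts mislead when we take them as proof of entry into lymphoid tissue, because organisms on the capsule or in attached vessels grow just as well. Such a claim requires locating bacteria across stained sections. But look at her endpoint. It covers the whole block, so a bacterium sitting in a lymphatic is a legitimate part of the total. Culture measures exactly what she asked. She should correct for dilution and plated volume, compare the per-mouse counts between diets, and report viable bacteria recovered from the nodes and associated tissue.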